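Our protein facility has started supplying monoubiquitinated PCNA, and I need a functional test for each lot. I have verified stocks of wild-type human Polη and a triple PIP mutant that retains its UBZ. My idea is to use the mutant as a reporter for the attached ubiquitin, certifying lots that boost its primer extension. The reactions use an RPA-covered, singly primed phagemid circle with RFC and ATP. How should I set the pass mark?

Your reporter has no PIP box left, and the UBZ needs at least one to produce stimulation. Even an excellent lot should lower its activity, as ordinary PCNA does, probably because the loaded clamp blocks access to the primer.

Use wild type as the reporter. Run no clamp, PCNA and your lot, score the fraction of primers passing a fixed length, and normalize to no clamp. Require your lot to stimulate more than PCNA does. Keep the mutant as a control that should score below one with both. These patterns are qualitative, so calibrate pass marks on trusted lots.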